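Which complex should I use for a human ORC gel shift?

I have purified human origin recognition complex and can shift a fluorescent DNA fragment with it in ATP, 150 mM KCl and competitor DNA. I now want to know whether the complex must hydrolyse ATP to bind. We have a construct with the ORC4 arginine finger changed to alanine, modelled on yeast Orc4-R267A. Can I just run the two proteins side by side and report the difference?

Best answer: Make your main comparison wild type with ATP against wild type with ATPγS. The mutation can damage binding itself, so your plan could exaggerate the need for hydrolysis.

Yeast Orc4-R267A looks normal in mild footprinting assays. However, in gel shifts with 150 mM KCl and 0.3 mg/ml competitor, it lacks the roughly sevenfold boost that ATP gives wild type. Wild type binds about equally well with ATPγS, so suppressed hydrolysis cannot explain that failure. Evidence for the human mutation points the same way, although you should not assume the same magnitude.

Run both proteins with ATP, ATPγS and no nucleotide, treating the last mixture with apyrase before ORC goes in. Add an ORC1 Walker A mutant as a reference for defective ATP binding. Working below saturation, calculate shifted/(shifted + free) from the single-ORC band, then divide each protein's ATP value by its nucleotide-free value.

If your mutant gives a ratio near one while ATPγS stimulates wild type, do not blame lost hydrolysis. ATPγS is hydrolysed slowly, so measure turnover if you incubate for long.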